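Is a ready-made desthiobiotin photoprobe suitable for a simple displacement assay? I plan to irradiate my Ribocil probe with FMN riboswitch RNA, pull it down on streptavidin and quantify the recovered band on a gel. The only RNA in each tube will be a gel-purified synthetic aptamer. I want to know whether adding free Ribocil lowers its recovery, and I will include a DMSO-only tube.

Yes, it is suitable. Pretagged probes become misleading in RNA mixtures, where they can capture unrelated transcripts even while the true target competes normally. That is why discovery experiments add the tag after crosslinking.

Your tubes contain a single RNA, so there are no unrelated transcripts to mistake for targets, and displacement is itself your question. Keep RNA, probe, solvent and irradiation equal, run replicates with and without free Ribocil, and compare the bands after subtracting the DMSO blank. Use your existing probe and read a reproducible drop as competition.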